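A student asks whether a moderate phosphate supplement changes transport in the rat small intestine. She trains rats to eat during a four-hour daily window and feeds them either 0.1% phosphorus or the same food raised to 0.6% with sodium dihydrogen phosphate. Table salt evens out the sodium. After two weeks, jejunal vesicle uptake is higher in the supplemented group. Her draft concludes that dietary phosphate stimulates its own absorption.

Question 1. Why is her conclusion premature?

She changed acidity along with phosphate. The supplement adds about 160 mmol of phosphate per kilogram, and around 80% of dihydrogen phosphate gives up a proton at blood pH. That amounts to roughly 130 mmol of acid, for which table salt provides no equivalent. So far, she can claim only an effect of a sodium dihydrogen phosphate diet on that schedule.

Question 2. How should she repeat the experiment?

First, she should blend the salts, estimating the dibasic molar fraction as 1/(1 + 10^(pKa − pH)). A pKa near 7 and a target pH of 7.2 give about 0.6. Her starting recipe is 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram.

Second, she should slurry each finished diet identically in water, including the base, and adjust until the pH readings match.

Third, she should calculate and balance sodium and potassium, then measure urine pH and blood bicarbonate, since equal food pH does not ensure equal acid load.

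Fourth, all groups need the same feeding window and delay before sampling. Restricted feeding can change the direction of the response to acidic diets, and a long fast can erase plasma differences while transport differences remain.

Fifth, she should calculate phosphorus eaten from weighed intake, especially on any switch day, because appetite can differ substantially.

Sixth, she should confirm reduced renal uptake and increased urinary phosphate, measuring transport itself instead of relying on transporter abundance.

Question 3. What would settle the interpretation?

She should feed the base, original supplement and blend concurrently, with cations controlled. Higher uptake with both supplements supports phosphate, whereas higher uptake with the original alone points to formulation. The blend may even lower uptake. She needs her own comparison because the evidence is slight, laboratories differ, and acidity remains an unproven explanation. Whatever she finds, vesicles reveal nothing about paracellular absorption.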